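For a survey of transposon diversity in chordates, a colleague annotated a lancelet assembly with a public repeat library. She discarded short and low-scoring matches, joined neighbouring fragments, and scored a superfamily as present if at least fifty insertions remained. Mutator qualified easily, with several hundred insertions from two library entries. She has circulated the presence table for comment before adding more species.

**Review**

The whole Mutator call rests on the names of two library entries, in an animal where Mutator reports have lacked transposase support. Hundreds of hits only repeat those two classifications. The filters show that the repeats resemble the entries, but cannot show that the entries were named correctly.

Please retrieve both consensuses and translate all six frames. Compare them with trusted Mutator, hAT and P transposases, leaving the two entries out of the reference set. Then profile-align any candidate to curated DDE domains and inspect the three catalytic residues and adjacent conserved blocks. Use a maximum-likelihood tree for borderline sequences that do align. A family without the domain qualifies only if its termini and target site duplications connect it to a validated one.

Also run tBLASTn on the assembly with a transposase from each known Mutator clade, and assess those hits equally strictly. If nothing qualifies, replace "present" with "none confirmed" and footnote the original number. Decayed elements could escape these checks, so the table should not claim absence.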